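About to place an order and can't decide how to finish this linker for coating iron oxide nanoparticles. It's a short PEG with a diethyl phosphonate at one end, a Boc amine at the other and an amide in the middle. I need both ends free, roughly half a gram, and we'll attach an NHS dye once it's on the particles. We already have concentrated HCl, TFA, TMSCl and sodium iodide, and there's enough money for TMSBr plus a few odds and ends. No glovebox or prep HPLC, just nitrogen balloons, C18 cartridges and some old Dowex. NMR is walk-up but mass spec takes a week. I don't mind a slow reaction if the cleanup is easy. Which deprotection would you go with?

Buy the TMSBr. It spares the amide and PEG at room temperature, and its byproducts evaporate. Refluxing HCl would attack your amide. TMSCl with sodium iodide in acetonitrile is a workable backup, but leaves salts and iodine to remove. Both silyl routes release ethyl halide, which can ethylate your amine even at room temperature, and desalting won't remove that impurity. Order 3-mercaptopropyl silica and triethylamine as a trap, plus dry acetonitrile and fresh Dowex 50WX8.

Trial 50 mg, then run about 1 g. Dry it by coevaporation with toluene, dissolve in acetonitrile (10 mL per gram) and add 6 to 8 equivalents of TMSBr at 0 °C under a balloon. Leave it at room temperature overnight, then check an evaporated, methanol-quenched aliquot for one phosphorus peak and no ethyl signals, including an N-ethyl quartet near 3.1 ppm. NMR is enough to proceed. Avoid heating or running for days, which risks PEG cleavage and more N-ethylation.

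If N-ethyl appears, repeat the trial with the dry thiol silica and triethylamine (3 to 4 equivalents each) present from the start, to check that they work for your linker. Filter before workup, rinse the silica with aqueous methanol to recover product, and desalt before NMR, since triethylammonium mimics N-ethyl.

Evaporate first, stir in 9:1 methanol/water for an hour and evaporate again. If Boc survives, give it 30 minutes in 1:1 TFA/dichloromethane. Dissolve in water, wash with ether and lyophilize or dry under vacuum. Expect a sticky hydrobromide, usually fine for coating once you adjust the pH.

If it needs desalting, C18 may not retain it. Load onto washed acid-form Dowex, rinse with water and elute with 1 to 2 M ammonia, checking all fractions for product. Evaporate repeatedly from water to remove any triethylamine.

Wash the coated particles well, since ammonia and free linker consume NHS dye. Label in bicarbonate at pH 8.3, avoiding Tris and also phosphate, which competes for the surface.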